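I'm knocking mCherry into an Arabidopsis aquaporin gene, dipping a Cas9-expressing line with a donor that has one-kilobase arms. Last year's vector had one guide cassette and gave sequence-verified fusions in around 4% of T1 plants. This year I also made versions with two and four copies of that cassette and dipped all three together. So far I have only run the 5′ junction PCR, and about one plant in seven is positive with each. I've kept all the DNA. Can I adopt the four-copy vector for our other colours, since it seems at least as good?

Similar junction rates arise because that PCR needs only one end of the donor to have recombined correctly. A perfect fusion gives a band, but so does an allele with a faulty far end or extra T-DNA attached. Precise events can therefore dwindle while the total barely moves. With a guide as effective as yours, additional copies may bring no more cutting and can depress precise yield severalfold. Your present results cannot show whether that has happened.

Here is how I would settle it.

1. Return to the stored DNA and amplify every junction-positive sample with primers lying outside both arms. Include one of last year's verified plants, because the shorter wild-type product can outcompete the knock-in band.

2. Sequence products of the expected size. For each vector, divide the number of correct full-length fusions by all T1 plants screened. This is p, the figure that should decide the matter.

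3. Quantify target-site indels in about twenty plants per vector. If they are level, the copies are not buying any detectable cutting.

4. Test for a trend in precise yield across one, two and four cassettes, or compare pairs with Fisher's exact test. Counts will be small, so a nonsignificant result does not show that the vectors are equivalent.

5. Use the single cassette for the other colours unless a larger vector clearly beats it on p. I would revisit multiple cassettes for a gene where individual guides rarely give a correct allele.

6. Grow about 3/p transformants per colour for a 95% chance of at least one fusion. At 4% that is 75, whereas a fourfold loss would push it to 300.

The effect has been examined at very few loci, its mechanism is unproven, and not every lab sees it. Your saved DNA lets you check it at this gene without another transformation.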